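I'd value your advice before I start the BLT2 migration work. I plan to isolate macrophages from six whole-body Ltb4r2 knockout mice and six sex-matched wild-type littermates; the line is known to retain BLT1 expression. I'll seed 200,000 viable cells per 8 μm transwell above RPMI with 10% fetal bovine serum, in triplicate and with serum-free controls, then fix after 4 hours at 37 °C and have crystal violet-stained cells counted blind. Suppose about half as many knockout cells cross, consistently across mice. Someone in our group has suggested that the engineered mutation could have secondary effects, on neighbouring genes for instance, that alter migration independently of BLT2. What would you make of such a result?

The question is what distinguishes the knockout cells from their controls besides BLT2. Littermates balance the general genetic background and environment, but the engineered allele and its flanking DNA travel with the genotype, so their effects would not cancel.

The neighbour that matters most is Ltb4r1, which lies immediately beside Ltb4r2 and encodes BLT1, a potent chemotactic receptor. Silencing it could plausibly halve migration, but this line retains BLT1 expression, which largely removes that explanation. Another linked gene would need both to be substantially disturbed and to control macrophage movement strongly. That is possible, but nothing here points to it. By contrast, BLT2 is itself a chemotactic receptor, and serum can supply its ligand 12-HHT, which platelets produce during clotting.

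Equal viable cell inputs make a seeding difference unlikely, and four hours is too short for proliferation to create a twofold gap. The serum-free wells will show whether the defect includes baseline movement or mainly affects the response to serum.

The result would therefore support the straightforward reading that BLT2 contributes to macrophage migration towards serum, with its loss roughly halving migration in this assay. Restoring BLT2 expression would strengthen the attribution, but the neighbouring-gene suggestion is no reason to change the plan or withhold that conclusion.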